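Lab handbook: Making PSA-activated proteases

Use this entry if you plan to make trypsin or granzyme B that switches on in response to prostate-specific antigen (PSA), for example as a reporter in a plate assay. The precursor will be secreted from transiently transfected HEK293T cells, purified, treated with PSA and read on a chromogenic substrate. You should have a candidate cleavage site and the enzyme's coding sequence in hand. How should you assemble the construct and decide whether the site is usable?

1. **Put trypsinogen's acidic segment upstream of the site.** The order is signal peptide, acidic segment, PSA site and mature enzyme. Keep the entire native propeptide for trypsin, and add the segment for granzyme B. A straight swap can leave trypsin with about a quarter of the activity per milligram, making a good site look bad. The reason is unknown. Granzyme B seems to benefit too, though tag position and incubation time may play a part.

2. **Check the junction.** Cleavage must expose the mature N-terminal isoleucine for the enzyme to become active.

3. **Ask whether the protein will meet enterokinase.** It still activates both enzymes and can give higher specific activity than PSA. If the precursor must stay off in its presence, remove the enterokinase site and try a non-cleavable spacer, which has no established benefit.

4. **Clone a site-only partner.** The advantage is known for just one PSA site, so yours may differ. Use identical C-terminal tags to keep the comparison fair. A His tag works for purifying trypsin.

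5. **Blot the media from both.** This separates poor secretion from poor activation. There is only slight evidence that replacement lowers yield.

6. **Activate with 10 μg/mL PSA at 37°C.** With the segment present, allow about four hours for trypsin or 20 to 24 hours for granzyme B. For a new site, follow cleavage and activity of equal amounts of both versions across 24 hours, so that you catch slow activation.

7. **Run untreated samples in parallel.** The precursors have some background activity, so judge activated Vmax against untreated Vmax.

8. **Decide from the pair.** If both fail, test PSA on the site as a free peptide before rejecting it. If they work equally well, use either. Otherwise, carry forward the version with the segment.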